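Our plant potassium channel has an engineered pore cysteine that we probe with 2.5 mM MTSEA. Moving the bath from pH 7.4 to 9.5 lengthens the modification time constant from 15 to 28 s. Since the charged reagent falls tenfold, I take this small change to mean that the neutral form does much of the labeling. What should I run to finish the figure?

Such small changes can arise when bound reagent waits for a slow movement to expose the cysteine. Modification is then nearly saturated, so tenfold less charged MTSEA may merely double τ, and extra thiolate helps little. Your result therefore cannot yet identify the species.

Run 2.5 and 0.1 mM at both pH values. Calculate the charged fraction as 1/(1 + 10^(pH − 8.5)). For each form's concentration C, fit τ = τmin + b/C, leaving the intercept free. Favor the form that orders every condition along one rising line. A clearly positive intercept supports saturation.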